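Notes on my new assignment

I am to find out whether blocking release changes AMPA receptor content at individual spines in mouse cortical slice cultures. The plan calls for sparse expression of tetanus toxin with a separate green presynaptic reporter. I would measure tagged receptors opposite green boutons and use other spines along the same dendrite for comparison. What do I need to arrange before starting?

First I need sister slices given reporter-only virus, matched for infection and imaging ages, so I can compare spines at green boutons in both groups. In dissociated rat hippocampal cultures, many terminals without intact VAMP2 show no GFP. I can't assume mouse slices share or escape that, and silent controls would blunt any real receptor difference. Sister slices haven't been shown to outperform neighbors, but they contain no toxin. Unless I can verify each neighbor by stimulated FM dye uptake, I'll take my controls from the reporter-only slices.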